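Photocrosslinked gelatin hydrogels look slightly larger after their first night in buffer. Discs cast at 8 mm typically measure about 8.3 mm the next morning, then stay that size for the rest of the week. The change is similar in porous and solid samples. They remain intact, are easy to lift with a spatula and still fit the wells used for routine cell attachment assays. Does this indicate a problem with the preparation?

No, this is normal swelling. A freshly crosslinked gelatin gel usually takes up a little buffer until the stretch of the network balances the tendency to absorb water. Going from 8 to 8.3 mm is about 4% in diameter, or roughly 12% in volume if the thickness changes in proportion, which is modest for these materials.

The reassuring sign is that the size settles overnight and then holds. A poorly cured or degrading gel would tend to keep swelling, soften or fray, whereas yours stay intact and lift easily. Similar behavior in porous and solid discs is also expected, because the pores expand along with the material around them.

You can keep the preparation as it is, and a few habits will keep the assays consistent:

- Soak the discs overnight before seeding, ideally in culture medium at 37 °C, since swelling depends somewhat on temperature and salt content.
- Use the swollen dimensions when calculating cells per unit area or mechanical properties. The top face has about 8% more area than it did when cast.
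- Note the swollen diameter for each batch, as it is an easy check that curing is consistent.

If an experiment ever needs exactly 8 mm, punch the discs from a sheet that has already swollen, or cast them at about 7.7 mm.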